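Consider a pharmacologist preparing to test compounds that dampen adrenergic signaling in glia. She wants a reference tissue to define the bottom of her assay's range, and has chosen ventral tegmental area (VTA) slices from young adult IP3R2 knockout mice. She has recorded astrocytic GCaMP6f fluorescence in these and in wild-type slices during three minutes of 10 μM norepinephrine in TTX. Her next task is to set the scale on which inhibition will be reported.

Both ends of such a scale must be measured. At the top, norepinephrine can activate nearly every wild-type soma, but laboratories disagree for unexplained reasons, and some preparations show little even at 40 μM. She should therefore establish wild-type responses first. If there are none, hippocampal astrocytes provide a positive control.

At the bottom, the knockout may be far from zero. Although IP3R2 deletion largely silences somata elsewhere, most VTA somata can still release stored calcium, probably through other IP3 receptors. Large oscillations give way to a steady elevation of roughly one third the height. Calling that level zero would exaggerate a compound's inhibition, while counting responders would barely separate the genotypes.

She should calculate ΔF/F0 = (F − F0)/F0 with a fixed pre-drug F0, since a sliding baseline can erase a plateau. She should then compare maximum, area and shape over the minute after onset. The knockout pattern has limited support, so her own traces must decide. If a rise remains, vehicle application gives a more suitable zero.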